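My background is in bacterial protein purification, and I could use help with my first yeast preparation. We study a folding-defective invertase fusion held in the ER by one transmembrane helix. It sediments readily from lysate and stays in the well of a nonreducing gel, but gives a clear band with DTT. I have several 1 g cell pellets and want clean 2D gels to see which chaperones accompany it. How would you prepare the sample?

Most people would first wash the pellet with Triton X-100, as they would inclusion bodies. Here that can cost you most of the fusion. Its aggregates may be embedded in membrane, and Triton can enlarge them until focusing buffer cannot dissolve them, probably because the uncovered helices stick together. Use no detergent until the complete reducing buffer goes in.

1. Lyse one pellet in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF.
2. Preclear for 5 minutes at 800 × g. Even a brief hard spin can remove your aggregates.
3. Centrifuge the supernatant at 16,000 × g for 45 minutes at 4°C.
4. Leave the membranes unwashed, or rinse with 1 mL of lysis buffer and respin. Avoid 1 M NaCl here, since it may strip large chaperones.
5. Drain, add 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, and mix for one hour at room temperature. The DTT is essential.
6. Centrifuge at 16,000 × g for 45 minutes at 20°C. Save both fractions, and supplement the supernatant with ampholytes to 0.5% for focusing.
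7. Boil the pellet in 4% SDS with DTT and immunoblot matching proportions of each fraction. Recovery is S/(S + P), where S and P are the supernatant and pellet signals.

To check disulfide linkage, extract a second aliquot without DTT, keeping the full 45-minute spin. Linked material should stay in the pellet. If a sample has already met Triton and will not dissolve, use it for reducing SDS-PAGE and prepare fresh membranes.

Support for this approach is qualitative and the mechanism is unproven, so test any extra wash against an unwashed aliquot. Blot the 2D gel too, because dissolved protein does not always focus. Very basic partners may need non-equilibrium pH gradient electrophoresis.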